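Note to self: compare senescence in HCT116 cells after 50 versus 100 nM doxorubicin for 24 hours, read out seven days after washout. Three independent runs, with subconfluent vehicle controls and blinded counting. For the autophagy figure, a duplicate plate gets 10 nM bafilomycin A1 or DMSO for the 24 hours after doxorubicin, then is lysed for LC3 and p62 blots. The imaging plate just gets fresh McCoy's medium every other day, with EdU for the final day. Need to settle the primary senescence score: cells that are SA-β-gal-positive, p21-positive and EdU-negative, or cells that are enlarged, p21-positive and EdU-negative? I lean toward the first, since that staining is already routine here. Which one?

SA-β-gal staining registers lysosomal β-galactosidase activity at pH 6, p21 staining registers a cell cycle inhibitor, and absent EdU registers a day without DNA synthesis. Together they are meant to identify lasting, damage-induced arrest. That reading requires that the arrest outlasts the acute drug response, that it is not simple quiescence, and that nothing else in the procedure drives the lysosomal signal.

Seven days after washout is long enough for much of the transient arrest to resolve. A full day of EdU exceeds the usual HCT116 cycle, so normally dividing cells are unlikely to escape labeling. These cells have functional p53, making p21 a suitable marker, and their lack of useful p16 expression affects neither score.

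Crowding and starvation can both suppress proliferation and raise SA-β-gal staining. Here the vehicle controls are subconfluent and the medium is replaced every other day, so neither is a likely source of misleading background. Three independent runs and blinded counting address variation between experiments and subjective calls on faint staining.

Bafilomycin could in principle break the lysosomal link, because it blocks acidification and disturbs the compartment on which the stain depends. However, it goes only onto the duplicate plate, which is lysed for blots. The imaged cells never encounter it, so it provides no reason to avoid SA-β-gal. Doxorubicin itself can expand lysosomes in cells that later recover, but the requirements for p21 and absent EdU guard against counting cells that have resumed cycling.

Enlargement offers no corresponding gain. Cell area varies with spreading and local density, and doxorubicin can produce large polyploid cells whether or not they remain arrested. A size score would also need a new threshold, while the stain is already routine. Neither definition proves irreversibility, but that is not required to compare the senescent phenotype between two doses at a fixed time.

Each link in the preferred score is adequately supported by the design as written. Use the fraction of cells that are SA-β-gal-positive, p21-positive and EdU-negative as the primary score, and run the experiment as planned.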